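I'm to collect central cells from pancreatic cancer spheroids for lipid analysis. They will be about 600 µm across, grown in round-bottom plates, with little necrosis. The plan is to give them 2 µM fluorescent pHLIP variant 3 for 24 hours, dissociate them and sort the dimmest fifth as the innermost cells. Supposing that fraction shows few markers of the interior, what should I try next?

I'd be using brightness as a ruler for depth, with a label whose binding changes along that same depth. Such a ruler works when supply alone sets the signal. If the interior holds on to what reaches it, a slow trickle can eventually outstrip the well-supplied surface.

Here the hold would come from acidity, which drives the peptide into membranes. My dim fraction could then come mostly from an intermediate layer, and tightening the gate would only discard more of the core.

In large colorectal spheroids, this labeling gives a moderate nonspecific rim, a trough at roughly 50-100 µm and a much brighter core, probably because inserted peptide is retained. For pancreatic cells that is only a suspicion, so sections come next. I'll treat parallel spheroids with non-inserting K-pHLIP, cut 5 µm equatorial cryosections and plot both signals in 20 µm bins. If only the active peptide rises beyond a trough, I'll label with both, using different dyes, and collect the pHLIP-positive, control-negative cells.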